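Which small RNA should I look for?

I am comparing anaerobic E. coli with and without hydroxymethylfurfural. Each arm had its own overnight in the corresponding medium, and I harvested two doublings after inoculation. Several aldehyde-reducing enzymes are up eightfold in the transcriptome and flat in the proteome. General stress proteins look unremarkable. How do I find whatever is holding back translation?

The usual approach treats this gap as translational repression, but that assumes the protein was made after inoculation. A quarter of your biomass predates it. Your untreated overnight may have induced those very enzymes through its own fermentation products, ending up with more than the treated overnight, which could clear the additive. Old protein in the control would then match new protein in the treatment. Separate overnights and quiet stress markers cannot exclude that.

Test this possibility before hunting small RNAs. Quantify the enzymes in both overnights and resample after about eight exponential doublings. If inheritance is responsible, the protein difference should emerge.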